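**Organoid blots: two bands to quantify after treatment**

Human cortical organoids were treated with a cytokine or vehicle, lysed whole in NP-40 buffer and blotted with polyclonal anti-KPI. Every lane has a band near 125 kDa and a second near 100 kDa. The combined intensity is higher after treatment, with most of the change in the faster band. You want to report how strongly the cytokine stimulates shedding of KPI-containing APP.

The change sits mainly at 100 kDa, where anti-KPI can detect a band in human cortex that neither sAPPα nor sAPPβ antibodies recognise. It might be immature APP or APLP2, so your combined signal could rise without any extra shedding. The cortex evidence is slight, and organoids need their own assignment.

**Check:** Resolve spare lysate on a 7.5% gel and image rabbit anti-KPI and mouse cleavage-specific anti-sAPPα in different channels. Probe neighbouring lanes for sAPPβ. Look for overlap with the upper sAPPα band. Lying near the lower one proves nothing, because that derives from APP695, which has no KPI domain.

**Fix:** Measure the overlapping upper KPI band alone, using identical boxes that stop at the trough above the 100 kDa band. Keep background regions clear of both, and list the faster band as unidentified.

**Interpretation:** NP-40 extracts membrane-bound APP, so even the upper band pools full-length and shed forms. Label its normalised value APP-KPI immunoreactivity. Claim stimulated shedding only if the upper band also rises with a cleavage-specific antibody.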